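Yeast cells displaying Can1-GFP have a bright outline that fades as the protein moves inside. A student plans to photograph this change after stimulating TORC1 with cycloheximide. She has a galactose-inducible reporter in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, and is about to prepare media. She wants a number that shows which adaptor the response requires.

Endocytosis transfers fluorescence inward, so it lowers R, the mean membrane intensity divided by the mean internal intensity. Define Q = R(treated) / R(untreated). Responding cells have Q below one. Deleting an adaptor restores Q to about one only if no alternative route operates, so the culture conditions must close those routes.

The main alternative arises on proline. Despite its attractively low TORC1 baseline, proline lets cycloheximide internalise Can1 without Art1 or Bul1/2. Evidence is limited, but measuring the triple mutant's Q on both nitrogen sources tests this. Another route opens when transported substrates expose Can1 to Art1.

She should therefore use pH 6.1 minimal medium with 10 mM ammonium sulfate as the sole nitrogen source, omitting arginine, lysine and histidine. TORC1 remains stimulable there. After galactose induction and an hour in 3% glucose, she should apply 50 µg/mL cycloheximide for three hours. Q should stay near one without Bul1/2 and fall without Art1.

Starting from proline instead requires ammonium as the stimulus, plus a YPT6 deletion so that recycling cannot restore R.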